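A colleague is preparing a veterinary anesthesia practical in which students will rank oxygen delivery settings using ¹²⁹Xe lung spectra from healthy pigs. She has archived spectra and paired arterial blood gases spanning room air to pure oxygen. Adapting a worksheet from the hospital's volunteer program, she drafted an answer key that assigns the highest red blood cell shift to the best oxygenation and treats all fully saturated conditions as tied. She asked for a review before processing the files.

The key is likely to rank the settings backward, and its ties would hide real differences. Human red cell shifts climb with saturation, whereas pig shifts decline as oxygenation improves. Expect roughly 211 ppm on room air, 209 ppm on 40% oxygen and 207 ppm on pure oxygen, although the last two conditions are both saturated.

She should replace the hospital's fitting bounds with ones drawn from her averaged pig spectrum, then fit Lorentzian gas and red cell lines and a Voigt membrane line in the time domain. Students should plot red cell shift against the paired arterial oxygen pressure, comparing a straight line with a − b × ln(PaO₂). They should also subtract the membrane position, which ought to stay near 197 ppm. A shrinking difference shows that the gas reference is not responsible.

Support for the continued decline is still slim, so she should make the plot herself before rewriting the key. She should set aside scans taken after gadolinium or at different inflations, and label the exercise as applying to healthy pigs only.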